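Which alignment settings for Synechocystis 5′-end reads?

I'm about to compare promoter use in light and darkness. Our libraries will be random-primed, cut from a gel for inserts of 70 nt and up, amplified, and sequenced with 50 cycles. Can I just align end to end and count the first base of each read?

First search your FASTQ for the 3′ adapter. Gel-selected, random-primed libraries can retain plenty of short inserts, and end-to-end alignment then shortchanges the promoters that mostly produce them.

If there's hardly any adapter and almost everything aligns, go ahead. If there's lots, trim it, or keep exact matches and retry the rest one 3′ base shorter each round. Begin with a cutoff of 14–16 nt, and use only lengths at which your reads clearly beat shuffled ones. Loci can differ in insert length, so keep separate stranded counts for each matched length.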